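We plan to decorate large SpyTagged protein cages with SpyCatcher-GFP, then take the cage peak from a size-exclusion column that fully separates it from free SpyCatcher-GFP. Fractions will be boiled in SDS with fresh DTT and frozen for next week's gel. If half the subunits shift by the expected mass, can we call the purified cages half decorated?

You might worry that the upper band is a disulfide-linked artefact, but your DTT deals with that.

The week's wait raises another question, since samples with reactive ingredients can gain product in storage. NAD+ can increase even in frozen water extracts of blood spots, probably made by enzymes that survived drying. SpyCatcher, too, can apparently continue coupling after boiling in SDS, possibly by refolding, which inflates the measured efficiency.

That requires both unreacted partners, though. Your tubes will contain free tags, but the column removes free SpyCatcher before denaturation, and each attached SpyCatcher has already made its one bond. Freeze the samples and run them as planned. If the band intensities, corrected for molecular mass, show half the subunits coupled, report the cages as half decorated.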